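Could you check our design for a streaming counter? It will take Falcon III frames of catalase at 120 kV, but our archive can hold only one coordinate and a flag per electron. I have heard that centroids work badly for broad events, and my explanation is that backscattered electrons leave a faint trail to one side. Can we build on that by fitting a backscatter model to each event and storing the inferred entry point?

Backscatter is the likely cause, but it is not established, so I would not treat a fitted entry point as correct. You can rely on the effect itself: for events of five or more pixels, centroids lose resolution and brightest pixels do better. Spreading each count evenly over its footprint is better still at 120 kV, but your archive cannot hold footprints.

Threshold the sparse, gain-corrected frames and group connected pixels. Store sub-pixel centroids for events under five pixels. For the others, store the brightest pixel and set the flag.

Form separate large-event and small-event images. For each class, measure the noise power spectrum (NPS) and the half-map Fourier shell correlation (FSC), using equal event counts. Calculate the signal-to-noise ratio as SNR = 2FSC/(1 − FSC). Before adding the images, multiply the large-event Fourier transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)]. Then process from motion correction onward, expecting a modest gain over plain centroids.

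Build the counter around flagged brightest pixels, which help whether or not your explanation is right.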